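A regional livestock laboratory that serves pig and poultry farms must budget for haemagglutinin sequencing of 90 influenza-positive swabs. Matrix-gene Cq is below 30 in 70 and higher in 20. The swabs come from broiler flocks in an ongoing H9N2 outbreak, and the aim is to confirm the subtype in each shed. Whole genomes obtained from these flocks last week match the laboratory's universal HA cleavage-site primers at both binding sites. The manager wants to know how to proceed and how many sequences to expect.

Start from how a swab becomes a sequence. Enough intact RNA must enter the reaction, the primers must bind it, and the product must read cleanly. Taking each probability as conditional on the preceding steps gives:

P(sequence) = P(enough RNA) × P(primers work) × P(clean read).

Matrix Cq informs the first factor. It cannot inform the second, because it measures another gene. That second factor can collapse when primers validated on avian viruses are applied to divergent lineages, such as those in European pigs. Most swabs may then fail, strong ones included, and the remedy is to pool a short-amplicon pair for each circulating lineage.

In these flocks, however, current genomes match both primers. The second factor is close to one, so extra pairs have nothing to improve. With routine sequencing quality, success depends chiefly on RNA quantity, and the ordinary forecast by Cq band follows:

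Expected sequences = 70 × p(strong) + 20 × p(weak).

Here each p is the assay's success rate on well-matched virus in that band. The work proceeds as usual.

1. Take both rates from the laboratory's poultry records, or estimate them from a first batch spanning the Cq range. Rates from only a few swabs are rough, so update them as results arrive.
2. Run the universal RT-PCR under its validated conditions, including a positive control, an extraction blank and a water control.
3. Confirm product size on a gel, purify the bands and sequence both strands.
4. Remove primer sequence and compare each consensus with subtype references and last week's genomes.
5. Retry failures once from fresh extracts, or substitute a stronger swab from the same shed.
6. Report the subtype by shed, leaving persistent failures untyped.

Most losses should occur among the 20 weak swabs, where scarce template is the appropriate explanation. The short product will confirm subtype, although tracing spread between sheds would require longer sequences.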